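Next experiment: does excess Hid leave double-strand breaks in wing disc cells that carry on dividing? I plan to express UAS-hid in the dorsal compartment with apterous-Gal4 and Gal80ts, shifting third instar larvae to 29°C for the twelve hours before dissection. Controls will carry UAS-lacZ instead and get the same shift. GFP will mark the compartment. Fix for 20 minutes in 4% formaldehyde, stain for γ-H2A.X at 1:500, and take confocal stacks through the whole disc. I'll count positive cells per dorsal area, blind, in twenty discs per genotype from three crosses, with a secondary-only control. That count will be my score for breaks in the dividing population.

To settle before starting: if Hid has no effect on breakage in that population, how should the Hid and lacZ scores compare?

Consider a dorsal cell after the shift. Over the first few hours Gal80 loses its grip and Hid accumulates. Hid neutralises DIAP1, caspases activate, and the cell stops dividing and starts to die. Its nucleases cut its DNA, prompting phosphorylation of H2Av, the fly counterpart of H2A.X. By twelve hours, many cells should be somewhere along this path, while lacZ cells keep cycling.

Could the corpses disappear before fixation? Some will, but death is ongoing and many are extruded basally, where your whole-disc stacks will include them. They can retain GFP, and their staining is real, so the secondary-only control won't exclude them. With few positives in control discs, even modest apoptosis would dominate the count, and any shrinkage of the dorsal area would raise it further.

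The Hid score should therefore be clearly higher than lacZ even if dividing cells suffer no extra breaks. To answer your question, co-stain for cleaved Dcp-1, exclude caspase-positive, pyknotic and extruded cells, and score foci per intact cycling nucleus. Phospho-histone H3 helps identify dividing cells, whereas EdU-positive cells carry replication-associated signal and need comparing like with like. Under your null, that restricted score should be similar between genotypes.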